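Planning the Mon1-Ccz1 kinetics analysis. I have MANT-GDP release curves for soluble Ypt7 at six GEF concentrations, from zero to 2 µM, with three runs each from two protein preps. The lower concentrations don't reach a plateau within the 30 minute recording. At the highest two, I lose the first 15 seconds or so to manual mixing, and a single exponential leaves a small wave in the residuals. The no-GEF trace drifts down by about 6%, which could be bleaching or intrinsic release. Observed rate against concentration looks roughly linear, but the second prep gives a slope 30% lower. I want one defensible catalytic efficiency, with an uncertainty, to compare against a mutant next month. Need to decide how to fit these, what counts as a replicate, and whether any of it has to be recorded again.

I'll fit each prep globally, take catalytic efficiency from the slope of observed rate against GEF concentration, and count preps as replicates. Most traces should be usable, but a defensible uncertainty needs at least a third prep.

1. I'll fit single exponentials with a shared endpoint after normalising to the pre-GEF signal, since slow traces can't determine their own plateaus. Adding excess EDTA with unlabelled nucleotide present will check that endpoint. The model is kobs = k0 + (kcat/Km)[GEF], with k0 free.

2. Time zero must be the moment of GEF addition. Losing 15 seconds is fine if the half-life is about a minute or longer. If most of the amplitude is gone, I'll use lower concentrations or stopped-flow.

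3. The wave could be mixing, drift or a real second phase. I'll refit starting at 30 seconds, then without the top two concentrations. If the slope moves less than about 10%, I'll keep the simple model. Otherwise I'll use the lower range, where the linear approximation is safest.

4. The 6% drift should mainly affect the intercept, so I won't subtract it. A no-GEF run with the shutter mostly closed will distinguish the causes, because only bleaching will shrink.

5. The 30% gap probably reflects GEF concentration or active fraction. I'll compare both preps on one gel against BSA standards, then rerun them on the same day with one Ypt7 batch to exclude a day effect.

6. The three runs are technical repeats, so n is two. For now I'll report the mean in M⁻¹ s⁻¹ with both values, which lie about 18% either side. With three preps I'll give mean and SD, since the fit error would overstate precision.

Next month I'll purify wild type alongside each of three mutant preps, assay each pair together and report the ratio with a confidence interval calculated on log values. That also supplies the extra wild-type replicates, so I only need the short checks now.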